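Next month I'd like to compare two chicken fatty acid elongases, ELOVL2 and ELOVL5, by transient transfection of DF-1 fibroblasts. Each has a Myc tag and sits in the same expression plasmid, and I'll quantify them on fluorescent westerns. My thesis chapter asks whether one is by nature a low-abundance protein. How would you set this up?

Try both in a second, high-expression vector, keeping the tags. Your plasmid could limit one far more than the other, as pcDNA3.1D does with human G6PC2 versus G6PC1 in rat 832/13 cells.

Run all four constructs side by side, from at least two preps each, at your usual dose and a smaller one. Blot diluted lysates, correct for loading, and compare ELOVL2/ELOVL5 ratios.

If a gap holds, measure mRNA and turnover next. If it shrinks only with more DNA, suspect a ceiling. If it shrinks at both doses, write it up as vector-dependent and use the better plasmid.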